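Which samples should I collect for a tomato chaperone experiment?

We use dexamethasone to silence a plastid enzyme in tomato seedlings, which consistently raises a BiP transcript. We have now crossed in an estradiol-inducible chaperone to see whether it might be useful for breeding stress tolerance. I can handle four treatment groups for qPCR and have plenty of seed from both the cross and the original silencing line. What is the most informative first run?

Use both seed stocks, and put dexamethasone on all four groups. The original line gets estradiol's vehicle (A) or estradiol (B), and the cross gets vehicle (C) or estradiol (D). You already know the stress treatment works, so B is worth more than an unstressed sample.

With the cross alone, you could never tell the chaperone from its inducer. In Arabidopsis accumulating the plastid metabolite MEcPP, estradiol can weaken unfolded protein response markers even without an estradiol-inducible construct, leaving silencing and metabolite levels intact. The evidence is slim and may not carry over to tomato. Comparing B with A tells you whether it does.

Treat germinated seedlings together, with just enough estradiol and time for dependable protein induction. Average Ct(reference) − Ct(BiP) within each group. B − A estimates the chemical's log2 effect, and (D − C) − (B − A) estimates the chaperone's. Get the latter's confidence interval from the genotype × estradiol term of a two-way ANOVA, and check that silencing matches.

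If B − A is tightly bounded near zero, later experiments using only the cross become easier to defend.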